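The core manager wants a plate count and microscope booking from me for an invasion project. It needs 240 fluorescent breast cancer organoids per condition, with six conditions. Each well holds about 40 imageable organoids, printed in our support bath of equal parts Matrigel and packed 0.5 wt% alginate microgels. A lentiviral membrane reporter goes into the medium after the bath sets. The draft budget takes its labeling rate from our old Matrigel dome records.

The booking depends on the positive fraction, and the dome records are the wrong source for it. Set Matrigel permits almost no transduction, whereas our composite should let most organoids become labeled. Borrowing the old rate could inflate the order more than tenfold. Bulk alginate pore sizes would mislead me too. Vector access seems better in the mixture, although the mechanism is unproven.

Wells equal labeled organoids needed divided by the product of imageable organoids per well and positive fraction. Starting at 0.8, I get 240 / (40 × 0.8) = 7.5. That rounds up to eight wells per condition, so I will provisionally book imaging for 48 wells.

That starting value rests on one organoid type and one reporter. I will pilot dose and exposure with pure Matrigel, suspension-transduced and vector-free controls, score across depths after a few days and substitute my own fraction. I also need the labeled share of cells within each organoid, since unlabeled invading cells could be missed. If we need every cell visible, I will transduce in suspension and select before printing.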